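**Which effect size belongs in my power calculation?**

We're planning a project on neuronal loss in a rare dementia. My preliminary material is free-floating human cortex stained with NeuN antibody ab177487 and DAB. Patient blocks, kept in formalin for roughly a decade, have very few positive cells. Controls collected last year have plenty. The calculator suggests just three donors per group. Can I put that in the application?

**Best answer:** Your patients' decade in formalin stands out. After about five years, ab177487 can stop labeling surviving neurons, so your effect may be largely technical.

Choose a replacement by its performance in similarly old tissue, regardless of clonality. Start with ab104224 at 1:5,000, which can work out to twenty years. Findings vary between laboratories, so verify it on your oldest and newest blocks.

Recalculate only after restaining with controls matched for fixation duration. Storage alone can lower NeuN, Nissl and Iba1 intensity and raise GFAP, which could partly mimic degeneration.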